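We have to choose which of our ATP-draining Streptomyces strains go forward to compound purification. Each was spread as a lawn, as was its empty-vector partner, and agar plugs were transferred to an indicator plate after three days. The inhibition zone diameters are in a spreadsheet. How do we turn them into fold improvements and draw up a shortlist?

Start with how a zone arises. Its diameter follows roughly d = a + b·log₁₀(C), where C is antibiotic concentration. Subtracting the control's diameter cancels a, so the production ratio is about 10^(Δd/b). An extract dilution series gives b, assuming similar active compounds.

That ratio reveals the construct's effect best when the control produces little. But nutrients per spore equal the plate's supply divided by the inoculum. Crowding therefore induces production itself, probably through starvation. The denominator rises, Δd shrinks, and a useful strain drops off your shortlist.

So replate before ranking. Spread about 10³ viable spores on 20 mL of R2YE without added phosphate, incubate at 28 °C, and cut plugs at 72 hours. Weigh dry mycelium from parallel cellophane cultures, since extra growth also raises C. Before rejecting a strain, compare extracts by LC-MS, because equal-looking zones can conceal chemical differences.

Evidence for this density effect is thin and laboratories disagree, so check your controls at 10⁴ and 10⁵ spores too. Dense plates may still suit the eventual harvest.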